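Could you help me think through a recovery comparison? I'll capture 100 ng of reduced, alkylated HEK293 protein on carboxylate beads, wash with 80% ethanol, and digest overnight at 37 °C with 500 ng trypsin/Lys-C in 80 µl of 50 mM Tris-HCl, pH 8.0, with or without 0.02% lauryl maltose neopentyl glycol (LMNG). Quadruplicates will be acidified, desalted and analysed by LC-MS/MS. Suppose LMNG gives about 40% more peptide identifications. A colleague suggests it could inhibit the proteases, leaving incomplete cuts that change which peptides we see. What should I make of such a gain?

I first ask what LMNG could do to the proteases. It is a mild, nonionic detergent used to keep proteins folded, so 0.02% is unlikely to denature them. You also have five times more enzyme than substrate by mass, working overnight. Inhibition would have to be nearly complete to leave enough partial products to inflate identifications by 40%.

Next I consider the beads and tube. With only 100 ng of protein in 80 µl, these surfaces can take a substantial share of the peptides, especially hydrophobic ones. LMNG competes for hydrophobic surfaces and keeps peptides dissolved, an effect easily large enough to explain your gain. The ethanol, Tris and acid are common to both arms.

Finally, LMNG can bind the desalting material and emerge with a strong eluent. It elutes late in the LC run, though, and any ion suppression would tend to cost identifications.

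I would read the gain as better peptide recovery through reduced adsorption, although 40% more identifications does not mean 40% more mass. Your existing data can answer your colleague: I expect similar missed-cleavage rates, stronger signals from shared, fully cleaved peptides, and additional peptides that lean hydrophobic.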